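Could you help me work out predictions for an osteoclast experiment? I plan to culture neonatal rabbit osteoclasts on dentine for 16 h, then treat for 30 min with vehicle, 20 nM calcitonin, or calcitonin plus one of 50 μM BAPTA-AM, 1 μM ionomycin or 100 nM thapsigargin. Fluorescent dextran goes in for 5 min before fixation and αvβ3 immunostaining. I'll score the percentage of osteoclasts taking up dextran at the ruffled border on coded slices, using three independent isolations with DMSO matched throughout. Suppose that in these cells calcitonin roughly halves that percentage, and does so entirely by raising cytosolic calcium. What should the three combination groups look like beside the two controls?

Picture an osteoclast that has spent the night sealing onto dentine and building a ruffled border. Calcitonin raises its calcium within seconds to minutes, and uptake then slows. Your dextran pulse samples its condition half an hour later, so what matters is how each drug shapes calcium over that interval.

With BAPTA-AM, the cell needs several minutes to cleave and accumulate the chelator. If both agents arrive together, the first calcium spike may escape buffering. At 50 μM, though, the cell should be well loaded long before the dextran arrives, so I would expect the lag to make rescue incomplete at worst, unless that first spike commits it to lasting inhibition. Preloading for 15–30 minutes removes the ambiguity.

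With ionomycin, calcium enters from the medium and leaves the stores. With thapsigargin, the stores leak empty and store-operated entry follows. Emptying them might blunt calcitonin's own signal, but in ordinary calcium-containing medium the cell still experiences raised calcium, so neither drug should rescue it.

The cell could also loosen its actin ring in response to these drugs, changing dextran uptake for structural reasons. To overturn the predictions, this would have to affect a large share of cells beyond what calcitonin already does. Some retraction is plausible, particularly with ionomycin, but wholesale loss during this short exposure is less likely, and it would probably deepen inhibition in that group. Phalloidin staining and drug-only slices would let you distinguish the two.

Setting vehicle uptake at 100, I would expect calcitonin at about 50 and calcitonin plus BAPTA-AM back near vehicle, roughly 80–100. The ionomycin and thapsigargin combinations should both stay at about 50 or lower. They will resemble calcitonin alone if its calcium signal already saturates the response, and fall further if it does not.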